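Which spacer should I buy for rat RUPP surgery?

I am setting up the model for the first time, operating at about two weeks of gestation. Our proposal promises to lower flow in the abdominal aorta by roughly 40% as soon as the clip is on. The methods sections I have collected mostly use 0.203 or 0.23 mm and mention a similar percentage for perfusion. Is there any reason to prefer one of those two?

Neither fits your proposal. Expect 0.23 mm to leave only about a seventh of the original flow when it goes on, and 0.203 mm to be at least as restrictive. A quoted "perfusion" figure may concern pressure, or tissue flow days later, when compensation has probably occurred. It transfers only if the vessel, quantity and timing match yours.

Buy a 0.43 mm (0.017 inch) spacer, with 0.38 and 0.48 mm as alternatives. Support for that size is old and limited, so try it in pilot dams first.

Seat a transit-time probe downstream of the clip position, on the aorta between the renal arteries and the iliac fork. Without changing anesthesia, take a ten-minute baseline and a five-minute reading after clipping. Each animal's percent drop is 100 × (1 − second reading / baseline). Open the gap a little if you overshoot, and close it a little if you undershoot, since small changes can have large effects. Repeat this for a new clip style or weight range.

Afterward, monitor leg function, fetal survival and arterial pressure. The gentler clip may not give you the usual hypertension.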